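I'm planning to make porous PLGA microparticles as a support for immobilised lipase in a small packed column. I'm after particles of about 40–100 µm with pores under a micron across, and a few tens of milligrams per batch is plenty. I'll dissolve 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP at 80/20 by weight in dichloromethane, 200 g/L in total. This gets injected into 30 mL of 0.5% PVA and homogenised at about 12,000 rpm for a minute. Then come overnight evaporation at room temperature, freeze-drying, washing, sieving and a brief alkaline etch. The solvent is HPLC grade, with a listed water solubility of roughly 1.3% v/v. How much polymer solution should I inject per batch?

Let's begin with what each volume would give you. Your solution holds 160 mg of PLGA and 40 mg of PVP per millilitre, and most of the PVP should wash out. So 0.2 mL supplies 32 mg of PLGA, while 1 mL supplies 160 mg. The larger volume looks like cheap insurance against sieving losses, but we should first ask where the solvent goes.

At 1.3% by volume, your 30 mL bath can dissolve about 0.39 mL of dichloromethane. Inject 1 mL and the water saturates, leaving droplets that stay liquid until evaporation catches up. Inject 0.2 mL and the bath has room for all the solvent, so the droplets can begin hardening during mixing.

That difference matters for the pores, which should form as PVP and incoming water separate from the PLGA. Quick hardening tends to trap those domains while they are small. A long liquid stage lets them merge, or lets the PVP escape while the PLGA can still close up behind it. It also matters for size, because a full minute at 12,000 rpm could break liquid droplets down well below 40 µm, whereas stiffening droplets resist further breakup.

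Could extraction be too quick? Polymer might set into threads at the needle, but dichloromethane is only sparingly soluble, and prompt injection into the running homogeniser should disperse it first. A thin surface skin is also possible, although your alkaline etch is suited to opening it. The PVA should be ample for so little organic phase, and a few degrees of warming will not change the bath's capacity enough to matter. The real cost is yield, since sieving will leave you less than 32 mg.

I would inject 0.2 mL per 30 mL bath, pooling batches if you need more material. Examine the first batch by electron microscopy after etching, including a few fractured particles, to confirm diameter and pore size. I am fairly confident that staying below saturation is the right choice for fine pores, but less sure how much will fall between 40 and 100 µm, because that also depends on your homogeniser head.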